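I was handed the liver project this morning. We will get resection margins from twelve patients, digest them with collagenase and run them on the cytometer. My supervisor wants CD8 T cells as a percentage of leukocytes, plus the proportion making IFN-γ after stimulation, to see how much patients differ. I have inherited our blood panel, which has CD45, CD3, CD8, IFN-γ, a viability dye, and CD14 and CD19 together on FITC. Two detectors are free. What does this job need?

Some real liver CD8 T cells carry CD14, apparently acquired from myeloid cells, and they are especially strong cytokine producers. Excluding FITC-positive events could cost me a few percent of one patient's CD8 cells and nearly half of another's, lowering both readouts unevenly.

I will move CD14 to a free detector and remove monocytes by scatter, strict singlets and CD3. After gating CD8 cells, I will display CD14 against a fluorescence-minus-one control and report the total and both subsets. Labs disagree on how common these cells are, so I must measure their fraction in each fresh digest.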